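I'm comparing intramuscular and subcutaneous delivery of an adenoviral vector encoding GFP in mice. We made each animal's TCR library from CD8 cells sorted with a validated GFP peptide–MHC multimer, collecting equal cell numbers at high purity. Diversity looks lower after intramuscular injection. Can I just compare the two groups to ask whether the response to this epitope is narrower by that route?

The natural first choice is a direct comparison of diversity, and here it is correct. Downsample equally, compute exp(−Σ p ln p) from each mouse's clonotype frequencies p, and compare routes using mice as replicates.

You would need sequenced empty-vector controls if the libraries came from unsorted blood, where the vector preparation can lower diversity as much as a vaccine does. Your multimer sort has already established what these cells recognize, largely excluding those other expansions. Go ahead, and keep your conclusion to that GFP epitope.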